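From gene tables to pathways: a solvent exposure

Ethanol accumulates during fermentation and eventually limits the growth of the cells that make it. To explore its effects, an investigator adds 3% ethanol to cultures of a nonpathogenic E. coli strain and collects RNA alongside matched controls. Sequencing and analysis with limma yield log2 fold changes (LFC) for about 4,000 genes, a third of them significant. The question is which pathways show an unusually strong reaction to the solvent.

The customary first move is to sort by LFC and test for enrichment. This treats all genes as having the same room to move. In reality, some rarely leave ±1 while others span ±10, a property called transcriptional plasticity (TP). Flexible stress genes consequently fill the extremes, burying many essential and metabolic genes. Shrinking the estimates addresses only replicate noise.

Begin by measuring TP in a compendium of several hundred same-species samples from diverse conditions. Eliminate genes shorter than 150 bp, apply trimmed mean of M-values normalization, and express counts as reads per kilobase per million (RPKM). Remove genes that are silent in over 1% of samples or fall in the lowest 1% of Shannon diversity, and remove samples in which over 5% of genes are silent. Using log2(RPKM + 1), fit a LOESS curve of gene standard deviation against gene mean, with span 0.7 and degree 1. A gene's TP equals its residual plus the average fitted standard deviation.

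The central operation is to regress TP out of the response. Divide genes having a TP value and adjusted P < 0.05 by direction. Within each group, fit log10|LFC| against log10(TP) by LOESS, with span 0.5 and degree 1. The logarithms restrain sparse extremes. From residual e and the group's mean fitted value m, obtain:

score = sign(LFC) × (10^e + 10^m)

Order the scores from highest to lowest for preranked enrichment, and repeat with those genes' original LFC. Classify pathways as gained, lost, or consistent at adjusted P < 0.1. Expect constrained pathways among the gains and plastic ones among the losses. A loss can mean a real but unexceptional response.

The Spearman correlation of magnitude with TP should fall from positive to about zero, and regulon members should agree more closely. A lingering trend calls for another span. Because biological validation is thin and superiority to Wald ranking is untested, present both rankings and check new findings independently.

Omit the procedure when a diverse compendium is lacking, significant genes are too few, LFC is unrelated to TP, or absolute change is the goal.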